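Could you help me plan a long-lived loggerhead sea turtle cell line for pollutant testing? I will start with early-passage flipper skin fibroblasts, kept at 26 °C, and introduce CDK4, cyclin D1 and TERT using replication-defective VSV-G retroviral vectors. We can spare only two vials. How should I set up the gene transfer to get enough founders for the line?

Your founder numbers depend on infecting at 37 °C. Delivery to these fibroblasts is poor at 26 °C, whereas a vector of this type reaches around a third of them in the warmth. Under biosafety level 2 containment, give them 12–20 hours with the vectors at 37 °C, then change the medium. Enough survive to found long-lived lines. Because your growth-promoting genes could conceal heat-induced arrest, judge recovery from vector-free wells, one set warmed and one left cool. Skip the temperature pilot, and do all the expansion back at 26 °C.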